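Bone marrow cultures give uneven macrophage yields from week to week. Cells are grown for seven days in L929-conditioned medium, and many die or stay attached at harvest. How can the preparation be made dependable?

The likeliest cause of the variation is the L929 medium, whose M-CSF content differs between batches, while the harvest losses usually come from the plastic. I would switch to recombinant M-CSF at 20 to 25 ng/mL and use non-treated Petri dishes, since macrophages grip tissue culture plastic very tightly.

- Use mice of the same sex at 8 to 12 weeks, and plate about 4 million nucleated marrow cells per 10 cm dish in 10 mL of DMEM with 10% FBS from one lot.
- Add 5 mL of fresh medium containing M-CSF on day 3 or 4, and harvest on day 7, before the cells become overcrowded.
- Rinse with calcium and magnesium free PBS, incubate in cold PBS with 2 to 5 mM EDTA for 10 to 15 minutes, and pipette the cells off. Use Accutase for stubborn cells, as scraping kills many.

Look at the dishes before harvesting. Sparse or dying cultures point to growth factor, serum or mycoplasma, whereas a healthy monolayer with poor recovery points to detachment. Aim for over 90% viability and over 90% CD11b+ F4/80+ cells.

If recombinant M-CSF is too expensive, make one large L929 batch, test it at 10, 20 and 30%, and freeze single-use aliquots. Freezing pooled marrow also removes much of the variation between mice.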